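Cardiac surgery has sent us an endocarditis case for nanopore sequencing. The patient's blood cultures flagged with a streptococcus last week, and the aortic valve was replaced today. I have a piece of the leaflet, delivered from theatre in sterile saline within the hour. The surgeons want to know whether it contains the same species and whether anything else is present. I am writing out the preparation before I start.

The positive cultures make me pause over our usual host depletion step. If I were extracting their broth, I would omit it, because incubation leaves microbial DNA in the majority and the modest gain would not justify risking a dirty library. However, what I have is tissue straight from the patient. It has never been incubated, and I expect nearly all its DNA to be human. If the host share were 98%, perfect removal would give 1/(1−0.98), or fifty times, as many microbial bases at equal throughput. Even partial removal is worth having.

The normal tissue workflow stands. I will dissociate the leaflet gently, selectively lyse the human cells, digest the released DNA, and then break open and extract the bacteria, with a reagent control alongside. After checking concentration and purity, I will sequence and screen out leftover human reads. Depletion can also remove DNA from bacteria damaged by antibiotics, so I will reserve an untreated piece for 16S PCR in case sequencing finds nothing.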